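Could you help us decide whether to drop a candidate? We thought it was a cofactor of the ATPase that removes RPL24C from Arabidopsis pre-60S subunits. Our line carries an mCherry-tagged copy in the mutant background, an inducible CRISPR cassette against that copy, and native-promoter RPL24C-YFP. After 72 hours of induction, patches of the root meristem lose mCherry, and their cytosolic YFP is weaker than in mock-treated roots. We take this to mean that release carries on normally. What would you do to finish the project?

Keep the candidate for now, because a real block produces the same dimming. Cytosolic accumulation is the expectation from yeast and human cells, but Arabidopsis RPL24C-YFP has a large cytosolic signal to begin with, and that signal declines when the release machinery is lost. Lower synthesis, degradation or the tag might be responsible. Whatever the cause, more RPL24C can be sitting on particles even as the sum of free and bound protein goes down.

Here is how I would settle it.

1. Replace the YFP reporter with N-terminally tagged YFP-NOG1-1. This is the decisive change. It normally resides in the nucleolus, and its release is thought to require RPL24C removal, so trapped molecules stand out. BUD20-YFP is an alternative with only qualitative backing.
2. Examine uninduced seedlings, and reject any reporter whose cytosol approaches its nucleolus in brightness.
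3. Treat seedlings with leptomycin B at 10 µg/mL to verify shuttling. You should see nuclear retention.
4. Repeat your 72-hour induction, acquiring mock and induced roots with the same settings. Select knockout cells by their missing mCherry.
5. Subtract background from each cell's mean cytosolic YFP and test for an increase. There is too little imaging evidence for a standard cutoff, so derive one from your mock roots. Treat (cytosol − background)/(nucleus − background) as secondary, since it also climbs when nuclear signal is lost.
6. Induce callus for six days, separate cytosolic extracts on sucrose gradients and submit the 60S fractions, with controls, for mass spectrometry. Normalize each sample to its total signal.

Cytosolic gain of NOG1-1, together with enrichment of RPL24C, NOG1-1 and BUD20 in those fractions, would support your original idea. Imaging alone would leave room for a different maturation defect, particularly as the plant release order is inferred from yeast.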